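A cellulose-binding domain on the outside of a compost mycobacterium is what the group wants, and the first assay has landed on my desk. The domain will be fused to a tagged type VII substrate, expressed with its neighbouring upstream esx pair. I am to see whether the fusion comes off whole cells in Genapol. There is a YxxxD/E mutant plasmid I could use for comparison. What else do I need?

I need a different negative control. Even if that mutant is missing from the broth, it could fill the extract lane. One ESX-5 substrate with its own pair behaves just that way in Mycobacterium marinum, where deleting the pair empties both fractions and leaves protein in the cells. My organism and fusion lie outside that evidence, so I will assume that release tells me nothing certain about extraction.

I'll delete the pair and grow that strain alongside the full construct. The supernatants get TCA precipitation. The intact cells get 30 minutes of rotation in 0.5% Genapol X-080 in PBS at room temperature, followed by a spin. Cells, supernatant and extract go on one blot, with GroEL reporting lysis and PE_PGRS, if this species makes it, reporting secretion and extraction.

A poorly expressed deletion would look deceptively clean, so I'll load serial dilutions of the full construct. Should the deletion be too faint or still extractable, I'll try a mutant of the responsible secretion system. The result I'm looking for is a band from the full construct alone at equal cellular signal. With that, I'll report the fusion as extractable and move on to staining intact bacteria to see whether the domain faces outward.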